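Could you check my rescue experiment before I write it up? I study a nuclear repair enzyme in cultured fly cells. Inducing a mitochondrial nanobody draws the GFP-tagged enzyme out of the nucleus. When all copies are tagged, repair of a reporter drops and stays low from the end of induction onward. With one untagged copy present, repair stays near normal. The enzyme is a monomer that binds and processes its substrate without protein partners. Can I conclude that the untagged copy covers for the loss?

Yes, analyze this as an ordinary rescue. An untagged copy becomes unreliable when the captured protein belongs to a multivalent assembly, as junctional scaffolds do. Sudden extraction may then unsettle shared complexes, briefly free their partners and even disturb attached cells. Your enzyme works alone as a monomer, so capturing one molecule gives the trap no hold on another, and there is no assembly to break.

Start by confirming that nuclear GFP is depleted to a similar extent in both lines, since weaker capture could imitate rescue. Within each independent experiment, divide repair in induced cells by repair in uninduced cells of the same line. Compare those ratios between lines, treating experiments as the replicates, and report the difference with a confidence interval. Include cells expressing the nanobody without a tagged target to account for induction itself.

Your present sampling schedule is sufficient. If the controls hold, state that repair requires the enzyme in the nucleus and that one untagged copy supplies enough activity for this assay.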